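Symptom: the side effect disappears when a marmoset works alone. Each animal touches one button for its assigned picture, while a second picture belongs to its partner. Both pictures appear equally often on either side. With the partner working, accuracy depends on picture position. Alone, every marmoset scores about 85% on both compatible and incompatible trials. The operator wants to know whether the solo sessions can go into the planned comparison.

Equal scores arise either because position has little influence or because an animal trained on two choices touches the button on every trial. Constant touching pins both scores at 50% and calls for go/no-go training. Its prevalence differs among reports, so check absolute accuracy in each new dataset.

These marmosets score 85%. With balanced pictures, accuracy = (H + 1 − F)/2, where H and F are the go and no-go response rates. H therefore exceeds F by 0.7, which demonstrates selective withholding. Keep the sessions and run the comparison as planned.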